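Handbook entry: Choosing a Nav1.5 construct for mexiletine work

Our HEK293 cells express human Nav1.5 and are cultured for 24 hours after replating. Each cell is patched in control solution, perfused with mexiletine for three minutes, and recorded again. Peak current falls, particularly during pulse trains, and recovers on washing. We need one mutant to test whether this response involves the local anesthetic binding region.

Most people would start with F1760A, and here they should. Y1767A takes priority when prolonged mexiletine exposure raises current, because that rise survives F1760A. A reversible fall within three minutes is acute block.

1. Make F1760A, because F1760 dominates acute block.
2. Record it alongside wild type near −140 mV, confirming full availability, because inactivation changes drug sensitivity.
3. Apply identical pulse trains, because block depends on channel use.
4. Calculate block as 1 − (drug current/control current), so each cell is its own reference. Weaker block in the mutant supports the region's involvement.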